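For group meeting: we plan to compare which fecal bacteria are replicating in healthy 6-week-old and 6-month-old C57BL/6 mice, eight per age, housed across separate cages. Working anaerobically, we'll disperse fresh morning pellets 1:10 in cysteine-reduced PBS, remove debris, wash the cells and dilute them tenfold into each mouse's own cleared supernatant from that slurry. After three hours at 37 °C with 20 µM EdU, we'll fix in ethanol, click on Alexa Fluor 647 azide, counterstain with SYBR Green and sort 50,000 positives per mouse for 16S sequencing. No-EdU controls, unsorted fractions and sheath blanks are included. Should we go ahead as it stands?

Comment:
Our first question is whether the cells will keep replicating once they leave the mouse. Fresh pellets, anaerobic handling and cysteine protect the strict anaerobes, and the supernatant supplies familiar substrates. But is there enough of them? It is a tenfold dilution of what the microbiota has already fed on, so we can't assume it sustains DNA synthesis. Only trying it could settle that, and the little experimental evidence available is discouraging: mouse fecal supernatant alone tends to yield almost no EdU-positive cells, for reasons not established. An equal volume of reduced BHI brings labelling up to about the level in pure broth.

We should not run this as written, because we risk sixteen samples with no positives to collect. We'll use the 1:1 mixture and confirm labelling against pure-broth and no-EdU controls before booking the sorter. We'll report the result as replication potential in that medium, since broth favours fast growers.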